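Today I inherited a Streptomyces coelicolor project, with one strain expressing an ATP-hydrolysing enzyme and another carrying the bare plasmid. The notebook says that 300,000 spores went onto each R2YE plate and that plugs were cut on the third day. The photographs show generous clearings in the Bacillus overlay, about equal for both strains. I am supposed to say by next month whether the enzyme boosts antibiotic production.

These clearings arise from antibiotic made in response to any trigger, including crowding, which probably starves a lawn. My control may thus have switched itself on and hidden the enzyme's contribution. I will redo both strains at about 10³ viable spores per plate, looking for steady growth with little control activity. Since the effect has not held in every lab, I will test 10⁴ and 10⁵ beside them. Even equal clearings can conceal unequal production, so I will compare extracts by LC-MS before reporting no benefit.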